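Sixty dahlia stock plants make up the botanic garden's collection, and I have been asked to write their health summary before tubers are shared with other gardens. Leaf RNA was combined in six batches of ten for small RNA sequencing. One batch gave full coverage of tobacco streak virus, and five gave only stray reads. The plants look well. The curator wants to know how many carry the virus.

Calling fifty plants clean would assume that every infected dahlia makes about as much viral small RNA as those in the strong batch. That depends on virus level and silencing activity, and even ten infected plants can go unseen at great depth. Neither that batch nor healthy foliage vouches for the rest.

I'll check all six batches by RT-PCR with controls, test each plant from any that amplify, and report positives over plants tested with a binomial interval. Until then, the number infected is undetermined in every batch.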